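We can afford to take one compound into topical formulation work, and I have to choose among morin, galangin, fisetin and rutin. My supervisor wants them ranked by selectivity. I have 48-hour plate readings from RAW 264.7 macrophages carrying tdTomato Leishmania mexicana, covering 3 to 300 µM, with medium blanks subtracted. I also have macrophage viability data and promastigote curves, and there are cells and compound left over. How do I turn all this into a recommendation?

Your ranking depends on the intracellular IC50s, and for morin, galangin and fisetin these should come from microscopy. At tens of micromolar, such flavonol aglycones can produce red background in macrophages that survives washing and blank subtraction. It looks like parasite survival, so you could discard your most active compound. Promastigote curves cannot validate readings made with host cells.

1. Choose the endpoint from an untreated time course. Forty-eight hours is reasonable, but signal can fade after the second day of infection.
2. Repeat the dilutions in plates and matching infected chamber slides, including vehicle and miltefosine.
3. Treat uninfected macrophages at every concentration, wash, and read them. Medium blanks miss retained compound. Flag doses where background exceeds vehicle variation or infected-well signal climbs with dose. Thresholds are poorly established, so find your own. Check rutin too, although this glycoside is less likely to interfere.
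4. At unflagged doses, calculate inhibition from background-corrected readings as 100 × (1 − treated signal/vehicle signal). Fit only if those doses bracket 50%. Otherwise, report their inhibition and rely on the slides. Subtracting dose-matched cell blanks might rescue flagged doses, but verify that against counts.
5. Fix the slides, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture under oil immersion.
6. Compute the infection index as percentage infected × mean amastigotes per infected macrophage. Fit 100 × (1 − treated index/vehicle index) against concentration by nonlinear regression to obtain each IC50.
7. Confirm that the two readouts agree for miltefosine. This validates the reporter without clearing your test compounds.
8. Fit the CC50, the concentration that halves macrophage viability, for the same exposure time. Rank by CC50/IC50, stating which readout supplied each IC50.

A ratio around 1 or lower, which is plausible for galangin and fisetin, may simply reflect injured host cells. If no candidate is clearly above that, recommend none.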